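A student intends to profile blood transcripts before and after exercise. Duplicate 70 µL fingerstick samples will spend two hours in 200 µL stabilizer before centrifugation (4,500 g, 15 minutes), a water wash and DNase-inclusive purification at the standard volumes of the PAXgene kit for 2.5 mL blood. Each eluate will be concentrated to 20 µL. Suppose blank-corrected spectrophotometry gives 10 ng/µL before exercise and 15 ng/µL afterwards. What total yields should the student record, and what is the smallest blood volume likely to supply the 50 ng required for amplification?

The notable detail is that 70 µL of blood is being processed with volumes intended for 2.5 mL, about 35 times more. Could so small a sample be diluted or washed away?

For that to happen, RNA would have to remain in the liquid that is discarded. The step that depends most on proportions is stabilization, and this has been scaled correctly: 200 µL to 70 µL is about 2.9 to 1, close to the roughly 2.8 to 1 in a standard tube. The RNA is then pelleted as an insoluble complex that withstands the water wash. Later it binds to silica under conditions set by salt and alcohol concentrations, which the standard volumes preserve, and it stays bound during the column washes. Concentrating the eluate deals with the final dilution. In any case, the readings are taken after purification, so they already include any losses.

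The yield is concentration multiplied by final volume. Before exercise, 10 ng/µL × 20 µL gives **200 ng per sample**. After exercise, 15 ng/µL × 20 µL gives **300 ng per sample**. These correspond to about 2.9 and 4.3 ng per microlitre of blood, comparable to the few nanograms per microlitre expected from a full-size preparation. There is no sign of poor recovery, and no correction is needed.

Assuming yield scales with blood volume, 50 ng requires 70 × 50/200 = 17.5 µL before exercise and 70 × 50/300, or about 12 µL, afterwards. The lower, pre-exercise yield sets the requirement for a protocol used at both time points.

The smallest likely volume is therefore **about 18 µL of blood**. Because that is an extrapolation with no margin, collecting roughly 25 µL at the same stabilizer ratio would be sensible in practice. The planned 70 µL supplies four to six times the RNA required.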